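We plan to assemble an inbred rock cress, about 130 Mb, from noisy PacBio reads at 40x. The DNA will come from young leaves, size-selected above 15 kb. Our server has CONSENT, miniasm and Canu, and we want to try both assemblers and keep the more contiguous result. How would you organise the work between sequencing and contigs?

Heterozygosity is the usual fear with plants, but an inbred line should have little.

Think instead about where your workflow branches, because two programs with one source of data invite a shared preparation step. A program that normally prepares its own input may depend on exactly how that is done, and a substitute that suits its rival can leave it with little that it can use.

Here the temptation is to correct once with CONSENT and switch off Canu's correction. On a genome of your size, that can cut NGA50, a reference-based measure of contiguity, roughly 13- to 30-fold and lose a third of the assembly, even when miniasm handles the same reads well. Leftover errors probably fail Canu's stricter filters, though this is untested. You would reject Canu without having given it a fair run.

Branch at the raw reads, and run three pipelines: full Canu, CONSENT followed by miniasm, and miniasm on raw reads followed by polishing. You need the third because correcting first can fragment miniasm assemblies too. Compare contiguity and base accuracy without assuming that Canu will win, and check that both total length and length in contigs over 50 kb come near 130 Mb.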